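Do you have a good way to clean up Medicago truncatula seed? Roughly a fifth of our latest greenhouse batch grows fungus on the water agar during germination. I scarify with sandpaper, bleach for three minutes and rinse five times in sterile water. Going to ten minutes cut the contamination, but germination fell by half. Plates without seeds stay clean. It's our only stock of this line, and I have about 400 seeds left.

I'd switch to sulfuric acid scarification and keep the bleach short. The fungus is probably sheltering in the seed coat, which acid cleans well, whereas prolonged bleach reaches the embryo through sandpaper scratches.

Cover dry, unscarified seeds with concentrated sulfuric acid for about five to eight minutes, stopping when small dark flecks appear. Use a fume hood, goggles and acid-resistant gloves. Remove all the acid and tip the seeds into plenty of ice-cold water to avoid heating them. Rinse five times, since leftover acid releases chlorine from bleach, then bleach for two minutes and rinse as usual. Imbibe for a few hours, chill on plates for two or three days at 4°C, and germinate inverted in the dark at about 20°C.

Try just 20 seeds first, leaving out shriveled or stained ones. Put one per well in a 24-well plate of water agar so fungus can't spread. If it persists, the infection is probably internal, so transfer clean seedlings early. If you'd rather avoid acid, your three-minute method with separate wells should already give you plenty.

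Either way, grow ten or so clean plants for fresh seed now and keep at least half the stock dry and untreated. Collect the new pods before they lie on damp soil.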